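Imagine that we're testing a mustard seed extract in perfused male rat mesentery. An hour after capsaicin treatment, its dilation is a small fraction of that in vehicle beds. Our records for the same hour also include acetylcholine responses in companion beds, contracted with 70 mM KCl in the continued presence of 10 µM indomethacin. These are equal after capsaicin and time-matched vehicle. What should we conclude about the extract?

A quick dismissal of this result as an endothelial artifact would throw away good evidence. You might be tempted, because capsaicin can suppress endothelial nitric oxide, or NO, through the peptide CGRP released from sensory nerves. When that happens, a dilator that needs NO loses its effect and looks neural. An ordinary acetylcholine test misses the problem at one hour because a prostanoid supplies the missing relaxation.

But look at the conditions in our companion beds. Indomethacin was present, so prostanoids could not cover for anything. High potassium had removed relaxation through hyperpolarization. What acetylcholine revealed was therefore the NO component, and it was as large after capsaicin as after vehicle. Notice also that it was measured at the very time we tested the extract.

So lost NO is an unlikely explanation for the weak extract response, and we have no need of another endothelial control. We read the experiment in the usual way, and report that it supports a sensory nerve contribution to the dilation.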